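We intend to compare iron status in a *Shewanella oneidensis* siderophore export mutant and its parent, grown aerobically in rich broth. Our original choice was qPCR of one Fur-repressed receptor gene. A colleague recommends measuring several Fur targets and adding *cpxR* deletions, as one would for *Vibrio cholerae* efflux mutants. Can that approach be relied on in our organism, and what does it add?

A transcript's abundance reflects every regulator acting on it. Iron shortage relieves Fur repression across many genes, whereas a second regulator can raise just one. A single measurement cannot separate these cases.

That ambiguity is real in *V. cholerae* lacking all six RND pumps. During exponential growth in rich medium, CpxR raises *hutA* without a clear change in other Fur targets, so *hutA* alone falsely suggests starvation. Extra iron shuts Cpx down too, and thus ought to lower the transcript whichever regulator is responsible.

Two tests follow. First, measure several Fur targets in both strains, confirming their response to dipyridyl, initially about 130 µM for one hour. Second, measure any elevated target in parent, mutant and a *cpxR* deletion of each.

Those comparisons reliably test CpxR dependence, though *Shewanella* might wire its genes differently, and a rise surviving the deletion would not by itself prove starvation. Adopt the approach: pursue iron limitation if the panel rises together, and replace your receptor marker if it rises alone and needs *cpxR*.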